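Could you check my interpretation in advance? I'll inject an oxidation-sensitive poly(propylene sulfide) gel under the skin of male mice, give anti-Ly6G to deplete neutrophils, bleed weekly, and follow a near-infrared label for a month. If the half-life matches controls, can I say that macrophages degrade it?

That inference needs the excluded cells to be truly out of action, since leftovers can sustain an effect. Fly geneticists use a repressor to exempt chosen neurons from a manipulation, but some escape, probably by making too little repressor, and may still drive the result.

Your leftovers would be neutrophils inside the gel, whose work you would attribute to macrophages. I only suspect this for your polymer. Hyaluronic acid, however, degrades almost normally after depletion, probably through residual cells, and hardly at all without the phagocyte oxidative burst.

So an unchanged half-life wouldn't implicate other cells. Count implant neutrophils by intracellular Ly6G staining, early and near the control half-life, treating any remainder as potentially sufficient. Before calling them dispensable, test matched gp91phox-deficient mice, which lack the burst, and check whether degradation tracks neutrophil return after irradiation and stem cell transplantation.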